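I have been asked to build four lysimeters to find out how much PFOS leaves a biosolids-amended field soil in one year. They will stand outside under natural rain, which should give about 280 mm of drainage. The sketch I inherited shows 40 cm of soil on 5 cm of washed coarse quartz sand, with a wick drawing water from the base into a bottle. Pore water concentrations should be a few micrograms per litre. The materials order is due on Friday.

Before ordering, I need to know how much drainage it takes to get PFOS through that sand. The wick will drain it, creating air-water interfaces that store PFOS even though the grains sorb little. Clean bottles could then be mistaken for immobile PFOS in the soil.

First, I need the operating water content θ from the sand's retention curve, our flow rate and the wick's suction. I will provisionally use 0.07, about 19% saturation.

Next comes interfacial area, A = (ρg/γ)∫h dθ, integrating suction head h from that water content to saturation. Here ρ is water density, g is gravity and γ is surface tension. For coarse sand this dry, 43 cm⁻¹ is a starting value.

The breakthrough drainage is D = L(θ + KA), where L is thickness and K is the interfacial partition coefficient, about 0.15 cm for dilute PFOS. That gives 5 × (0.07 + 0.15 × 43) = 33 cm. Each centimetre costs about 65 mm, so this thin-looking bed could use up my entire year.

These parameters have thin support, so I also try K from 0.03 to 0.6 cm. D then runs from about 70 to 1,300 mm. I want less than a tenth of total drainage, or 28 mm, and even the best case fails.

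I will therefore order fine stainless mesh and perforated plates to carry the soil directly. If a bed proves essential, I will use minimal coarse gravel and repeat the calculation.

The mesh arrangement is untested, so I will drip PFOS and bromide through a spare base, including any wick, at realistic unsaturated flow and compare their arrival. A bucket flush could pass a bad design.

I will pack the soil field-moist, since saturated packing may release a small early pulse that resembles the main breakthrough. Finally, I will extract whatever lay beneath the soil, pore water included, and balance it with soil and leachate.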